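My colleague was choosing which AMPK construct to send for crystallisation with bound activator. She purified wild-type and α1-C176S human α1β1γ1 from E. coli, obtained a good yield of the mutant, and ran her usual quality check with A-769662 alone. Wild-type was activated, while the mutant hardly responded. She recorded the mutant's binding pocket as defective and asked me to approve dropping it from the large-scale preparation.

This check does not justify dropping it. Unlike bacterial wild-type, C176S probably lacks autophosphorylated β1-Ser108, which stabilises the activator pocket. An intact mutant would give this same result.

The effect is not widely established, so she should blot both batches for pSer108, pThr172 and total subunits. She should then test A-769662 plus AMP, expecting synergistic activation of the mutant. Before choosing, she should treat both with CaMKK2 and MgATP until both sites plateau and repeat her assay. If the mutant responds, keep it and include phosphorylation in the scale-up.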